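Dear student,

Seeing a bacterial sensor glow without its inducer, you might hastily blame the reporter gene. Yet when the activator protein BjaR is made in great excess, it switches that gene on unprompted, and making less of it widens the gap between off and on.

Similarly, hepatitis B core protein mutants that gather in nuclei look more normal when a partner, the polymerase, is supplied generously, possibly because it recruits them into cytoplasmic complexes. In both cases, abundance blurs the distinction being measured. Now to your plan.

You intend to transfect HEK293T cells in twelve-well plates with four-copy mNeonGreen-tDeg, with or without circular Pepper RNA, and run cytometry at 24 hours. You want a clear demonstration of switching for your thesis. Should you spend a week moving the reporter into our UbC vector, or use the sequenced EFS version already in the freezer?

Your choice sets the supply of something that must stay silent in the control, and oversupplied components tend to escape their restraints. Here the reporter corresponds to the surplus protein, and the Pepper-free well to the uninduced sensor. The restraint is different, though: your reporter stays dark by being destroyed. If synthesis outruns destruction, the control glows and you underrate the switch.

Spend the week. Although EFS is considered moderate, it overshoots in these cells, probably for that reason, giving bright controls and only about twofold activation. UbC gives nearly dark controls and about tenfold. Weaker is not always better, since miniCMV gives about sixfold. Run UbC beside miniCMV with equal Pepper, divide mean fluorescence with Pepper by that without, and keep the highest ratio that comes with a dark control and usable signal.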